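Reporter cells that divide about daily can show nothing when given mouse brain extract containing α-synuclein aggregates. From my reading, the seeds possibly grow too slowly to keep up with division, so the assay asks for speed on top of seeding.

I also read that a weak phosphate transporter can leave transporter-deficient yeast unable to grow, probably because it cannot cover their whole phosphorus budget. The mechanisms differ, but both negatives could reflect an unmet second condition.

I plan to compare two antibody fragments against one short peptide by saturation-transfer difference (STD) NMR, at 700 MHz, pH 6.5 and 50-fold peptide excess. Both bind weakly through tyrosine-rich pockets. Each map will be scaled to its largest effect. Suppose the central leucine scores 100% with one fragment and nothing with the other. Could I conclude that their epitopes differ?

My equivalent of seeding or transport is contact, and my second condition is that the leucine still has a measurable peak. Sugars bound to galectins can lose STD at a key residue through severe broadening, probably caused by exchange. I can only suspect this for a peptide, but if it happened I would invent an epitope difference.

So the maps alone won't justify that conclusion. Before calculating them, I'll record free peptide in the same buffer, at the same field and temperature, and overlay each unfiltered off-resonance spectrum. If the leucine stays sharp without STD, I can report no contact detected. If it broadens severely and selectively with that fragment, I'll count it as probably involved and test whether more peptide sharpens it. I'll then drop that fragment's percentages and compare the antibodies qualitatively, from broadening and STD together.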